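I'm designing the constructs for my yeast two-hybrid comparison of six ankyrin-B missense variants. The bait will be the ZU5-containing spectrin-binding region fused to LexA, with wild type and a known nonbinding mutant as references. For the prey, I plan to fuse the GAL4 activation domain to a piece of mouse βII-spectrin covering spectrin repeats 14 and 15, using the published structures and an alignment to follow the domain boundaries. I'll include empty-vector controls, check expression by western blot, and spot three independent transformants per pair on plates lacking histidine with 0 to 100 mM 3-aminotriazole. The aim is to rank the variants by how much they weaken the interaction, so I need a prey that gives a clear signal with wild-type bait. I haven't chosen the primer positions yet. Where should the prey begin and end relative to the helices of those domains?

Each spectrin repeat is a bundle of three helices, A, B and C, and helix C of one repeat runs straight on into helix A of the next. Ankyrin recognizes a surface built from helix C of repeat 14, the linker and the BC loop of repeat 15, so it depends on how the two bundles sit against each other. Your fragment contains all of that, and I see no reason to change the choice of repeats.

What I would question is cutting exactly where the alignment says each repeat ends. That works if the repeats are self-contained units, but here the boundary is a convention drawn through a continuous helix. Cut there and the last turns can fray, loosening the packing of the bundle. The ends visible in a structure can mislead you too, since the crystallized protein may have carried extra residues that were never modeled. And a fragment that behaves when cold and concentrated may be only partly folded in yeast at 30°C, attached to an activation domain.

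Your controls would have trouble diagnosing this. A poorly folded prey can still give a full-length band on the western, and three transformants will all share the defect. You would risk weak wild-type growth, with mild and severe variants failing together at the first step of 3-aminotriazole. Bait autoactivation worries me less because the empty vector will reveal it, and using mouse spectrin should matter little because the binding surface is well conserved.

You could include all of repeats 13 and 16, but that adds considerable bulk with no expected new contacts. A short extension should give the terminal helices the support they need. I am fairly confident of that, though the best length is a judgment.

So begin the prey about ten residues before helix A of repeat 14, within the end of helix C of repeat 13. End it about ten residues after helix C of repeat 15, within the start of helix A of repeat 16, and keep everything between native. Before building the six variants, run this prey against wild type and the nonbinding mutant, and proceed once several steps of your 3-aminotriazole series separate them.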